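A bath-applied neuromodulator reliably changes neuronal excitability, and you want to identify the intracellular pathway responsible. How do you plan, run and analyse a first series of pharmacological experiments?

I would pin down the receptor and the conductance first, then test the likeliest pathway with a few inhibitors, because the receptor's usual coupling narrows the search considerably.

1. Choose one readout, such as holding current or spikes evoked from a fixed potential. Record five to ten minutes of baseline, apply a concentration giving about 80% of the maximum effect, and wash out. If a second application matches the first, compare within cells. Otherwise, use one cell per slice.

2. Confirm that the effect is direct using synaptic blockers, adding 1 µM TTX for subthreshold measurements. Identify the receptor with selective antagonists, and use voltage ramps to find the current's reversal potential.

3. Test G protein involvement by replacing pipette GTP with 0.5 to 1 mM GDPβS. Allow 10 to 15 minutes for dialysis, and wait equally long in controls.

4. Block the likeliest branch. For Gq, try 1 µM YM-254890, followed by 1 µM GF109203X for PKC or 10 mM internal BAPTA for calcium. For Gs, put a PKI peptide in the pipette to inhibit PKA. For Gi/o, pretreat with pertussis toxin if your preparation survives long incubations. Give bath inhibitors 20 to 30 minutes.

5. Interleave vehicle controls, keeping DMSO at or below 0.1%. Start with roughly 8 to 12 cells per group from at least four or five animals, and exclude recordings whose series resistance changes by over 20%.

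6. Compare response sizes directly between inhibitor and vehicle, ideally blind, using a mixed model or animal averages. Report confidence intervals and each inhibitor's effect on the raw baseline, since a shifted baseline can imitate block and normalising hides the shift.

If the trail leads to SK channels and the kinase CK2, measure apamin-sensitive current directly. In hippocampal pyramidal cells, the CK2 inhibitor TBB can itself slow EPSP decay, masking further slowing by a modulator that still inhibits SK. This may not hold everywhere, so check by washing TBB on after apamin. Further slowing makes an apparent block of the EPSP effect inconclusive.

Confirm any hit with an unrelated inhibitor, then ask whether an activator, such as 10 µM forskolin for cAMP, mimics and occludes the response. Trust a negative result only if the inhibitor works in a positive control. If control responses fade during whole-cell recording, switch to perforated patch and membrane-permeant drugs.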